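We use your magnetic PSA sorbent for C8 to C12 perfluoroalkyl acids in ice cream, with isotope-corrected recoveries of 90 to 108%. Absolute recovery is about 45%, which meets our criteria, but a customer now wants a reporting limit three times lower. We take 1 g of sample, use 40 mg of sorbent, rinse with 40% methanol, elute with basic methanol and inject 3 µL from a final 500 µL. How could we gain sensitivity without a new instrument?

The easiest gain is to put more extract on the column, and your methanol rinse may be costing you signal too. First check your procedural blanks, because if background sets your limit, concentrating will raise it along with the signal. Otherwise, I would work in this order.

1. Reduce the final volume to 250 µL and inject 5 µL, giving about 3.3 times the load. Evaporate under nitrogen at 40 °C, avoiding dryness, and keep at least 70% methanol so the long chains stay dissolved. If peak shape holds, simply injecting 10 µL of your present extract may be enough.
2. Find the missing 55% by comparing spikes added before and after extraction with a solvent standard. If it is mostly suppression, a larger load will disappoint, so freeze out fat before loading or add a brief graphitised carbon cleanup.
3. For real losses, suspect the rinse first. Organic solvent can release long-chain PFAS from magnetic PSA without base, though 40% methanol may or may not be enough. Analyse the loading supernatant, the rinse and a second eluate, adding labelled standards after collection so they cannot hide losses. For rinse losses, switch to water and remove fat beforehand. For breakthrough, dilute with water and load near pH 6 before trying more sorbent, which can lower recovery. For incomplete release, use two elutions with fresh basic methanol, or sonicate for 30 seconds in 2 mL acetone and exchange into methanol. Reaching 70% would give about 1.5 times the signal.
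4. Take 2 g of sample only if still needed, scaling sorbent and solvents with it, since this also adds matrix.

Confirm the new limit with seven spiked replicates in your fattiest ice cream, looking for passing ion ratios and blanks below a third of that limit.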